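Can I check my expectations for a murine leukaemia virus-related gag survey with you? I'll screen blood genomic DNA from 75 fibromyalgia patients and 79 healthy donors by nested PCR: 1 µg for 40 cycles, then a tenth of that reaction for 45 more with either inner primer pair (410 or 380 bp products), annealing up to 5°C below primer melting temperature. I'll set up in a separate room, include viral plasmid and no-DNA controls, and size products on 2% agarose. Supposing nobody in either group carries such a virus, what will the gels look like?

I start with what makes a band of the right size trustworthy. With plasmid or infected cells, a perfectly matched target takes over the reaction, and nesting adds specificity provided the background has nothing resembling the primer sites. Here each tube holds about 150,000 cells' worth of human DNA and no true target to compete. Roughly 8% of that DNA is derived from endogenous retroviruses, including distant relatives of murine leukaemia virus.

Would mispriming really become visible? Annealing 5°C below the melting temperature is ordinary, but it tolerates some mismatches, and once a primer has been extended, later copies carry a perfect site. About 35–40 efficient cycles can make one molecule visible, and this protocol has 85. Transferring a tenth of the first reaction also brings along outer primers, side products and about 100 ng of genomic DNA, weakening the benefit of nesting. Most products will be the wrong size, but agarose won't reliably distinguish those within roughly 20 bp of the target, and 154 samples with two primer pairs offer many chances. Neither control reveals this, because neither contains human DNA.

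I also consider true gag sequence arriving as plasmid, amplicon or trace mouse DNA. The separate room reduces the first two, though it can't clean reagents. That could add an occasional band, but human DNA is certainly in every sample, so I rank mispriming first.

So I wouldn't expect uniformly blank sample lanes. I'd expect faint smears and stray bands, with some near 380 or 410 bp, at similar frequencies in patients and donors, even while the plasmid amplifies and the water stays blank. How many depends on the primers. I'd first run 1 µg of known negative human DNA, with and without a few plasmid copies, to tighten annealing and cut cycles. Then I'd sequence every candidate band, expecting mostly human sequence, and check any true gag match for mouse DNA and plasmid.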